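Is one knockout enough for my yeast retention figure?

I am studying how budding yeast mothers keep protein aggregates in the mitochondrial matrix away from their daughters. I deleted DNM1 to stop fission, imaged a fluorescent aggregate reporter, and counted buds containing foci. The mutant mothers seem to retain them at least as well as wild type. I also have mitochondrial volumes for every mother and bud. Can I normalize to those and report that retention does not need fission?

Best answer: That conclusion does not follow yet. Your deletion stopped fission but left fusion running, which turns mitochondria into nets. Aggregates cluster in those nets, so a mother can retain them very well even if her normal mechanism is broken. Volume normalization assumes an even distribution and cannot undo this.

You need cells that lack fission and still have tubules.

1. Delete FZO1 in your dnm1Δ strain. This double mutant is the main comparison with wild type, and the single mutant becomes a morphology control.
2. Separately, delete MGM1 in dnm1Δ. Its tubules are thought to have a discontinuous matrix, so it probes the clustering that still occurs through that compartment. Always remove DNM1 first, or mitochondria fragment and lose their DNA. Ideally, integrate the reporter last.
3. Film a mitochondrial marker at roughly ten-second intervals to confirm shape and lack of fission.
4. Induce the reporter for about 90 minutes. Constitutive expression leaves just one or two foci, too few to watch clustering.
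5. Track cells for at least another 90 minutes, recording focus number, mean distance from their centroid, and position in nets or tubules.
6. Score the fraction of buds receiving any focus in 150–300 cells per strain, both overall and at matched starting counts.
7. Estimate the diffusive encounter time as t = x²/(2D), with x the spacing and D the diffusion coefficient relative to the mitochondrion. A time much longer than the observed clustering argues against diffusion alone.

If remodeling helps, expect slower clustering and more inheritance in dnm1Δ fzo1Δ, and almost no clustering with the most inheritance in dnm1Δ mgm1Δ. Neither separates fission from fusion, and Mgm1 also shapes cristae. These expectations come from one protein in one background, so measure your own effect sizes.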